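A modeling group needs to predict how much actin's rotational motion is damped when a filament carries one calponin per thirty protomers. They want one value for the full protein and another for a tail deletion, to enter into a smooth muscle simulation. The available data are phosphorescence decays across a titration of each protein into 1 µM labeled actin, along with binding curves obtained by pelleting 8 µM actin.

Begin with what produces the signal. Rotation lowers anisotropy from r0 to r∞, and treating that motion as wobble in a cone gives its amplitude:

θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

Suppose v molecules are bound per protomer, placed randomly, and each restrains n protomers. A protomer escapes with probability approximately (1 − v)^n. Averaging unaffected protomers at θ0 with restrained ones at θsat gives

θ(v) = θsat − (θsat − θ0)(1 − v)^n.

For small v, damping is therefore about (θ0 − θsat)nv. Since n and v enter as a product, spectroscopy cannot separate them. Supply a v twice too large and the fit returns roughly half the true n, which the simulation inherits. Replicates repeat the error.

Now consider where v comes from. Pelleting at 8 µM yields an apparent Kd and Bmax for that condition. Mass balance, free protein = total − v × [actin], handles depletion, but still assumes those constants survive dilution. They may do so for one construct and fail for its relative. Support for this is limited and the mechanism is unknown, so no correction factor can be derived. Thus v must be measured, and the procedure follows.

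1. Cosediment both proteins at 1 µM actin, with label, phalloidin, buffer and temperature as in the spectroscopy. Use eight times the volume to preserve pellet size.
2. Obtain v across the entire titration from those samples only. Superimpose the 8 µM predictions to check whether they transferred.
3. Calculate θ and fit θ(v). Accept cooperativity only if the fit clearly improves on a straight line.
4. Test for bundling, which also hinders rotation, using turbidity and FRET between separately labeled filaments. Include 20 mM MgCl2 as a positive control, remembering that loose bundles can escape FRET.
5. Give the modelers each protein's maximal restriction and approximate n separately, together with θ0 − θ(1/30).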